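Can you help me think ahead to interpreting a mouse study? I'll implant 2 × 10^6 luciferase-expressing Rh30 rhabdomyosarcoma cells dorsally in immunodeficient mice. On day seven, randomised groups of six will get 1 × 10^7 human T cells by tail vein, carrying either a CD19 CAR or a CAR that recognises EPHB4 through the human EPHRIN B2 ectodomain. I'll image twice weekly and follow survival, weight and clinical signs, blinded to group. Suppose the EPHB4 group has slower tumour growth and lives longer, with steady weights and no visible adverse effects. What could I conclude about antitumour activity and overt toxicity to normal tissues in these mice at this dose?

Your CD19 group accounts for the infusion and for nonspecific activity of human CAR-T cells, so slower growth together with longer survival points to an effect of the targeting domain.

The toxicity reading needs more thought. Weight and clinical observation became standard with conventional drugs, which generally act on the animal's tissues as well as the tumour. They rely on the host being susceptible to the agent. Many antibody-based CARs lack that property because they recognise only the human antigen, leaving mice healthy whatever the risk to patients. Your result would be similarly uninformative if human EPHRIN B2 bound mouse EPHB4 too weakly to trigger the CAR. However, the ephrin-B2 ectodomain is nearly identical in the two species, the receptor's binding surface is well conserved, and the pair binds across species. Normal mouse tissues bearing EPHB4, including venous endothelium, should therefore be recognisable, and intravenous cells have access to the vasculature. Tumour control also indicates that you delivered an active dose.

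Weight and appearance can miss minor tissue injury, but that limits claims about microscopic damage, and your question is about overt toxicity.

You could conclude that the EPHB4 CAR-T cells have antitumour activity against Rh30 xenografts and that 1 × 10^7 cells caused no overt toxicity in these mice over the observation period. That is a meaningful tolerability finding, because the CAR is expected to recognise the host's receptor. Excluding subclinical injury would take histology, and human safety remains a separate question.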